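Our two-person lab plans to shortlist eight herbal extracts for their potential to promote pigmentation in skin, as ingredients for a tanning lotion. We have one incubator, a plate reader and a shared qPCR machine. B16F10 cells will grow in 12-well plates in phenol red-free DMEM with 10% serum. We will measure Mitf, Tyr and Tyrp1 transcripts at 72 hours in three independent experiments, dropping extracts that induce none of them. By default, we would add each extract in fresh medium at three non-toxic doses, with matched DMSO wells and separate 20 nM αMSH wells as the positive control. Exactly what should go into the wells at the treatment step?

Since you will discard negatives, what matters most is whether anything in the well could hide a useful extract. DMSO can itself alter B16 pigmentation, but matched wells at a low concentration account for that. Coloured extracts interfere with melanin absorbance, which your transcript readout avoids. DMEM is rich in tyrosine and lets these cells darken as they crowd, but your αMSH wells will show whether there is still room for induction. Mitf may peak well before 72 hours, but Tyr and Tyrp1 respond later, and any one of the three keeps an extract in.

The fresh medium deserves more thought. Besides feeding the cells, it removes whatever they have secreted and supplies little melanocortin signal. In skin, melanocytes receive αMSH from neighbouring keratinocytes, especially after sun exposure. An extract that sensitizes the receptor or prolongs its cAMP signal could therefore work in a lotion yet do little in your default wells. Your separate positive control would look fine while you dropped that extract. Adding 20 nM αMSH everywhere would not solve this, because a near-maximal response leaves little room for enhancement.

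A weak background stimulus would reveal such extracts. About 1 nM is my starting guess, and since B16F10 stocks vary, run a short titration first to find a dose giving roughly a quarter to a third of the maximal Tyr response. Testing only each extract's highest non-toxic dose this way adds one plate per experiment.

The default carries a real risk of false negatives, so treat with fresh phenol red-free DMEM and 10% serum containing each extract alone at your three doses, and add wells containing its top dose plus low αMSH. Include vehicle, low αMSH alone and 20 nM αMSH controls, with identical DMSO throughout, ideally 0.1% or less. Drop an extract only if it neither exceeds vehicle on its own nor raises the response to low αMSH.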